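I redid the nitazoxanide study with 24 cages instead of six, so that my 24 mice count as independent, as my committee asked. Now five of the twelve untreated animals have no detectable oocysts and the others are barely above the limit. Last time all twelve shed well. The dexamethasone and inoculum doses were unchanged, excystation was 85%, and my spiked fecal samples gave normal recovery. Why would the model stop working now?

My best bet is the single housing. Dexamethasone-treated mice kept alone can shed far less than mice in fours, and many never shed detectably. The reason is unknown, though reinfection from cagemates or social stress may boost infection in groups. Your spikes argue against a detection problem, but 85% excystation doesn't establish infectivity. If you also changed bedding more often or added grid floors, self-reinfection may have fallen too.

Next I'd suspect the oocysts, especially if you used the same stock, now older, because infectivity declines before excystation does. The fix is a fresh lot, ideally under three months old. Weaker immunosuppression comes third, mainly if dexamethasone goes in the drinking water. Check its preparation, weigh the bottles to estimate intake, and look for shrunken thymuses and spleens at necropsy. Dose individually if intake is low.

Look back at your first study's early samples. If one mouse per cage shed first and the others followed several days later, that suggests transmission, though simultaneous onset wouldn't rule out housing. Ileal histology or qPCR on the current controls will show whether infection established.

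Before repeating, run a small untreated pilot from one shipment comparing single housing and fours at the current dose, plus singly housed mice given fresh oocysts at the current and a tenfold higher dose. Rescue by grouping implicates housing, while rescue by fresh oocysts at the same dose implicates the stock. Keep cage changes identical, and don't count on the higher dose overcoming isolation. In the full study, confirm shedding before randomizing to treatment.

Unless mice housed alone shed reliably in the pilot, go back to fours, since pairs or trios may not behave the same. Assign treatment by cage and power on the number of cages, probably more than six, which still meets your committee's requirement for independence. Mark each mouse, collect its pellets during ten minutes in a clean beaker, and analyze cage means or include a random cage effect. This run can't tell you whether nitazoxanide works, and the first may have measured reduced reinfection as well as direct efficacy.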